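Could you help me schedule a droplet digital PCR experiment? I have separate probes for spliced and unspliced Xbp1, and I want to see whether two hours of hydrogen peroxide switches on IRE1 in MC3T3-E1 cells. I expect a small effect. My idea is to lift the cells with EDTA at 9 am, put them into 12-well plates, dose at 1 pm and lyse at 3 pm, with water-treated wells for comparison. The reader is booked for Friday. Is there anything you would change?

I would seed a day earlier. Passaging alone makes MC3T3-E1 cells splice a substantial share of their Xbp1, with a peak around six hours after plating and a return to baseline by 24 hours. Your 3 pm lysis falls on that peak, and droplet counting will register those transcripts just as a gel would.

EDTA will not protect you, because the response follows attachment and spreading whether or not trypsin is used. Nor can you safely subtract the water control. That assumes the two responses add, which may fail as splicing saturates, and your small effect could disappear.

Here is the plan.

1. Seed on Wednesday morning and dose on Thursday, a full 24 hours later or more. The cells double roughly daily, so choose a density that leaves them subconfluent at lysis. Looking attached does not mean they have recovered.
2. Use one type of plate and one seeding time for all treatment groups, and write both down.
3. Seed extra reference wells on Tuesday, more sparsely, and leave them alone for about 48 hours.
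4. On Thursday, give the positive control wells 2 mM DTT for six hours. Add peroxide or water to the other treatment wells for the final two hours, then lyse everything together.
5. On Friday, calculate S/(S + U), using the copy concentrations of spliced (S) and unspliced (U) transcript. Report the control fractions as well as the fold change.
6. Compare the water wells with the reference wells. If the water wells show more splicing, repeat with a longer rest.

Recovery between 9 and 24 hours has not been mapped. If you ever need a shorter wait, first collect untreated cells at 3, 6, 9 and 24 hours and at your proposed dosing time, in three independent experiments. Accept that time only if splicing has settled to the reference level, since a low early value may come before the peak.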